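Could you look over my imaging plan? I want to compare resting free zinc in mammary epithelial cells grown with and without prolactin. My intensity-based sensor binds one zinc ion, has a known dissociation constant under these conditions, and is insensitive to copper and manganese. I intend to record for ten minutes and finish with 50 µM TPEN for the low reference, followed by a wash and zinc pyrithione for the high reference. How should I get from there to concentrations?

Your ordinary two-point calibration will do the job. TPEN needs extra controls when someone uses it to change a cell's behavior and then names zinc because zinc reverses the change. In aerated, zinc-free buffer it also seizes Cu(I), with oxygen trapping the metal as Cu(II), and preloading with zinc prevents that as well.

You are only using it to empty a sensor once the resting measurement is over. Since that sensor is blind to copper and manganese, any binding of those metals leaves your low reference unchanged.

1. Subtract background and average each cell's stable resting signal to get F.
2. Add TPEN and take the lower plateau as Fmin.
3. Wash thoroughly, add zinc pyrithione, and take the upper plateau as Fmax.
4. Calculate free zinc as Kd × (F − Fmin)/(Fmax − F).

Keep the imaging settings constant, and exclude cells that detach or leak sensor during calibration. Values very close to either plateau will be imprecise. Go ahead with your protocol, and compare the prolactin and control groups across independent cultures.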